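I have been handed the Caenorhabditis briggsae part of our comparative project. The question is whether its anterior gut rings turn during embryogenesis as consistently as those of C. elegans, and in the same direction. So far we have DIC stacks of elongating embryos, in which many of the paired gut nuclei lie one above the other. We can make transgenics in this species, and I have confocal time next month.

Those stacks cannot settle it. In C. elegans, nuclei can stack dorsoventrally in rings that never turned, enough to disguise almost complete failure in netrin mutants. I don't know how often that happens in C. briggsae, so I will check nuclei against cell outlines in the same embryos.

I need gut membranes in one colour and all membranes in another. In transverse slices of int2, int3 and int4, the ventral neurons and the hypodermis between the dorsal muscles should give me the midline. After confirming that a ring has two cells, I will locate both of their boundaries. If both have moved the same way round, producing a dorsal and a ventral cell, it turned. If they remain near the midlines, it didn't. One wandering edge won't count.

Direction requires knowing which cell began on the right, so I will film from before turning, about every eight minutes. I cannot assume that the C. elegans window of 395–440 minutes or its clockwise turn, seen from the anterior, carries over. Wild-type and unc-40 C. elegans will test my scoring.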